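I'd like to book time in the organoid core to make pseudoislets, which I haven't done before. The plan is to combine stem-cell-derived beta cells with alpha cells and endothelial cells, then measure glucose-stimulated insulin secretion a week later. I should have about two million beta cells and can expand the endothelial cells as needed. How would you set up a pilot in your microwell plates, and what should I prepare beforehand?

I'd run one 24-well microwell plate, aiming for about 1,000 cells per pseudoislet, which gives aggregates around 100 to 150 µm across with little risk of hypoxia. Check the microwell count with the core before booking. An AggreWell 400 has about 1,200 per well, so each well takes 1.2 million cells and your supply would fill only two or three. For this pilot, a format with a few hundred microwells or fewer per well is better, although spun 96-well low-attachment plates also work.

Compare beta cells alone, beta plus alpha at 80:20, and beta, alpha and endothelial cells at 70:20:10. With 200 microwells per well, triplicates use 1.5 million beta cells, leaving some margin for dissociation losses.

Beforehand, secure about 400,000 alpha cells and 150,000 low-passage endothelial cells, check beta cell purity by C-peptide and NKX6.1 staining, and confirm that the starting clusters respond to glucose. Also test the endothelial cells in your beta cell medium. If they struggle, try a 3:1 mix with endothelial medium across all groups.

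On the day, treat the wells with anti-adherence solution and spin out bubbles. Dissociate gently, aim for over 85% viability, and seed with 10 µM Y-27632 for the first day. Spin at 100 g for three minutes, leave for 48 hours, then change half the medium every other day. Pipette slowly, because aggregates easily hop between microwells and fuse.

On day 7, pick 20 to 30 pseudoislets per replicate and rest them for an hour or two in Krebs buffer with 0.1% BSA and 2.8 mM glucose. Collect after successive 30 to 60 minute incubations in 2.8 mM glucose, 16.7 mM glucose and 30 mM KCl. Have a human insulin ELISA ready and normalise to DNA and insulin content. A twofold glucose response is encouraging, while a response to KCl alone suggests immaturity, so keep some for another week.

Book about three hours for seeding, brief feeding slots and a full assay day.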